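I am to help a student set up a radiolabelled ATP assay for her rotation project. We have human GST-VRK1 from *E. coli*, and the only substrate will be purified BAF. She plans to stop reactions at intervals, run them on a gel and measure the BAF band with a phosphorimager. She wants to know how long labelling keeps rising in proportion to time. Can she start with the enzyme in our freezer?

First I check the substrate against what VRK1 is known to do without GST, because that determines whether our stock will serve. Hers is BAF, the established substrate, and its labelling in this type of assay is unchanged when GST is removed.

I would answer differently for free histone H3. The fusion labels that too, more weakly, but the labelling becomes undetectable once GST is gone. A good BAF band therefore can't vouch for a second protein. If she were proposing a new substrate, I would have her cleave or swap the tag and run both enzyme forms on both proteins together.

There is no second protein in her project, though, so cleavage would cost a day without changing the interpretation. What she needs is an ordinary time course. She should keep the starting enzyme, BAF and ATP concentrations fixed, include a reaction without enzyme, and choose an exposure that doesn't saturate. Then she can subtract background, plot signal against time and find the straight portion.

I'll give her an aliquot of the fusion as it is.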